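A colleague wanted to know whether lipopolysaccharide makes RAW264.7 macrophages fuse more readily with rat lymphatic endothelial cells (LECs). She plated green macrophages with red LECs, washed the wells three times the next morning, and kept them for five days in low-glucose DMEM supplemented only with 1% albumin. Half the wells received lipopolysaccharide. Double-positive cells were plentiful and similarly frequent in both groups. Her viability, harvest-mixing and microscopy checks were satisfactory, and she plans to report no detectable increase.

Go ahead with the comparison as planned. For each well, gate on live single cells, divide the double-positive count by the count of all red cells, and multiply by 100. Report the difference between treated and untreated cultures with a confidence interval based on independent experiments.

The medium would cast doubt on a negative result if the cells had spent those five days in something like 10% fetal bovine serum. Fusion is then so scarce that both groups can sit near background, and the remedy is to wash out the serum after attachment. Her cells, however, were washed and held in DMEM with albumin alone. There was no serum to suppress fusion, so she has no reason to repeat the work in another medium.

Her checks also address the usual concerns about dying LECs, harvest artifacts and engulfment. RAW264.7 cells fuse under these conditions without added stimulation, which makes her reading unsurprising. The conclusion can stand, provided she limits it to this cell pairing and the dose she used.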